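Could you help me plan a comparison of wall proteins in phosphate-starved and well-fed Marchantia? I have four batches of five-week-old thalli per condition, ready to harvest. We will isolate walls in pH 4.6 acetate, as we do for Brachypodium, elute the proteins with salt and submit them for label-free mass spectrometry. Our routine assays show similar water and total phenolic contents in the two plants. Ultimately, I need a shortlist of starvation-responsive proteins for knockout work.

Your shortlist depends most on the grinding buffer. Mature Marchantia browns severely in acid despite its ordinary phenolic content, and oxidized phenolics can attach to proteins and hinder identification. Dithiothreitol (DTT) alone will not stop this.

Before breaking any thalli, add 10 mM tris(2-carboxyethyl)phosphine (TCEP), which works in acid, alongside 20 mM DTT and about 1% polyvinylpolypyrrolidone. Readjust to pH 4.6. Gel filtration cannot remove the color later.

Gains in identifications remain unmeasured, so confirm light brown extracts and reproducible gel bands on spare plants. Then process both conditions identically and rank candidates.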